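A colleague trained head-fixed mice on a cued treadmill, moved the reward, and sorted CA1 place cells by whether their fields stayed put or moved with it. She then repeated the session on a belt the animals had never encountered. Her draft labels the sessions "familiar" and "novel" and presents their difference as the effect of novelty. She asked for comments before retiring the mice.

The label claims too much, because the novel belt also came second. Goal referencing can take over in a second environment and remain after the novelty has gone. She should keep the mice running there, with a fixed reward, until they have matched their first-belt laps, then repeat the move alongside controls retested on the first belt. Reversion toward the original balance would back her interpretation, whereas a continuing bias would suggest history. Such persistence has little evidence behind it and findings vary among labs, so her own retest must decide.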